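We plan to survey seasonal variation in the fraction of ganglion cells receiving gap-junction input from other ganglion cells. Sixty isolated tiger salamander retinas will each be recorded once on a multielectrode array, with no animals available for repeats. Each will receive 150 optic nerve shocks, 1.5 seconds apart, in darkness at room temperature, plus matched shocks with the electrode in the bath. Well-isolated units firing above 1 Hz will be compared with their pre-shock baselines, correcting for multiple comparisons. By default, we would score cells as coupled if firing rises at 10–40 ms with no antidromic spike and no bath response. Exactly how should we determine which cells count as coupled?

We start at the nerve, where a shock sends spikes back into every ganglion cell whose axon it recruits. Current then passes to coupled neighbors, but those neighbors have axons in the same nerve. With an effective shock, many will fire antidromically themselves, and our default rule rejects them however well coupled they are. The measured fraction would then depend on electrode fit and nerve condition, which could drift with season.

We can't simply admit every late response either. A directly activated cell may fire a second spike on its own, and slow axons may deliver antidromic spikes inside our window. Nearly fixed latency helps identify the latter, but does not settle the former. Activity could also arrive through efferent fibers or through coupled amacrine cells that then release transmitter. Bath shocks control for current spread, but engage neither route.

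Counting is less troublesome. At 1 Hz, 150 windows of 30 ms hold about 4.5 baseline spikes, so we can detect strong responses, although we will miss weak ones. The larger problem is that timing cannot establish the pathway, and with no repeats we must collect that evidence during each recording.

We should therefore use shocks that saturate antidromic recruitment and add two blocks per retina, first with chemical transmission blocked and then with a gap-junction blocker added. We keep all eligible units in the denominator and remove only their fixed-latency antidromic spikes. A cell counts as coupled if its remaining 10–40 ms firing significantly exceeds baseline after correction, is absent with bath shocks, persists under chemical blockade, and falls significantly under junctional blockade. Because these blockers can depress excitability, its antidromic response, where present, must survive, and cells whose late spikes resemble their own spontaneous bursts remain unresolved.

This estimates detectable electrical input among active cells, possibly relayed through amacrine cells. The default rule carries a serious risk of turning variation in nerve recruitment into a seasonal trend, so we should replace it before the first retina.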